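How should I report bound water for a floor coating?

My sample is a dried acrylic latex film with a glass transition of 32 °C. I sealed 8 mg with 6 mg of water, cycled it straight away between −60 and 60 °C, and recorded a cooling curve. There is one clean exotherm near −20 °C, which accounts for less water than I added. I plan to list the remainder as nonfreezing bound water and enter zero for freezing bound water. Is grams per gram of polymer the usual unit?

The unit is fine, but don't enter that zero yet. Your film probably had too little time to absorb water, and cycling doesn't reliably make up for it. That preparation can leave out the cold peak entirely and put total bound water roughly 15–50% low.

Weigh fresh dry pieces and keep them in a jar of deionized water for a week, following the mass of a spare each day. Seal a soaked piece hermetically and take its mass gain as total water. Using your temperature range at 5 °C/min, heat, cool and heat, then integrate the next cooling curve.

The −20 °C peak is free water, and freezing bound water appears at about −40 to −50 °C. Convert each heat to mass with a stated crystallization enthalpy, bearing in mind that 334 J/g biases total bound water upward. Subtract both masses from total water to get nonfreezing water, then divide by dry mass.

A week is not established for every acrylic. If your spare is still gaining, report the soak time, and if the cold peak is still missing, try a longer soak.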